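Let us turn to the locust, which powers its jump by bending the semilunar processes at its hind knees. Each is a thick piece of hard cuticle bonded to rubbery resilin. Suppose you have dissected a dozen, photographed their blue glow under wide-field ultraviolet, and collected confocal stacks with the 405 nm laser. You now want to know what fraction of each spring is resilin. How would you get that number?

Stain the resilin overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. Excite the dye at 488 nm, collect 520–580 nm, and count those voxels as resilin. Then excite at 405 nm, collect 410–465 nm, and call the remaining fluorescent material cuticle. Your original stacks would probably inflate the fraction, because chitinous cuticle glows blue too. Remember, though, that this dye is not chemically specific, and its validation comes from froghoppers and planthoppers. In a locust, trust it only after checking that it matches your ultraviolet photographs.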